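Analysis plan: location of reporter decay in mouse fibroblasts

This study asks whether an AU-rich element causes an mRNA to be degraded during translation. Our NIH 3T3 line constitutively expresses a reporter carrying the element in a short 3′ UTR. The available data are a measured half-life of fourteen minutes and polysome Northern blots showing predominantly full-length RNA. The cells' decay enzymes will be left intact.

**Rationale.** Continuing synthesis replenishes full-length RNA, so ribosome arrest alone may leave intermediates undetected. We will enrich them by stopping transcription for one half-life first, accepting the loss of about half the intact reporter.

**Conditions.** Cultures will receive actinomycin D at 5 µg/mL for fourteen minutes, for seven minutes or not at all. Emetine will then be added to 100 µg/mL for ten minutes without a medium change. Cleared lysates will be separated on 15–40% sucrose gradients and probed for each end of the coding region.

**Primary analysis.** We will select the condition with the highest ratio of polysomal fragments to full-length RNA that retains adequate signal. Shortened species detected only by the 3′ probe will support 5′ to 3′ decay behind ribosomes.

**Checks and limits.** These starting conditions rest on limited, qualitative evidence from fly cells. We will verify that actinomycin D preserves the polysome profile and that substituting harringtonine for emetine shifts the reporter to lighter fractions. Fragment abundance will not be used to infer steady-state levels or decay rates.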